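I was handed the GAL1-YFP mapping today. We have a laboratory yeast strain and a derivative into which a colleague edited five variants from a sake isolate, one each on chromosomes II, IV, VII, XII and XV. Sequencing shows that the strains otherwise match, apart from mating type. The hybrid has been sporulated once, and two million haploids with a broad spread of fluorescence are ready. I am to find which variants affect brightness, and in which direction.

Do I need more meioses first? They help when linked alleles push in opposite directions, traveling together and canceling in the sorted pools. Even then, labs report mixed gains, which anyone trying it should check with a replicate. But my five variants sit on five different chromosomes, so they already assort independently. None has a neighbor to hide it, and further crossing would uncover nothing.

I will sort both tails from the haploids I have, sequence them alongside controls, and compare allele frequencies at the five sites.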